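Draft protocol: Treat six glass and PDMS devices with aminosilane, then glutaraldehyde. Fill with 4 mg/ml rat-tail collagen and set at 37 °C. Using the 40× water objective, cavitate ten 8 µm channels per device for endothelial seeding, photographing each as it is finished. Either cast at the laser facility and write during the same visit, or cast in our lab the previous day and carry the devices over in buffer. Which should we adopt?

Comments: The options differ in how long the material rests before it has to bear a load. Looking solid says little about whether something can keep a hole open once the pressure inside is gone.

In a single visit, the gel would be only just set when the bubbles shrank, and the channels would shut with them. Incomplete crosslinking is the likely explanation. Your photographs could still look excellent, because gas can linger for two hours, so you might seed six useless devices.

Adopt the second option, since gelation alone does not make collagen ready to write.

1. Keep the set gels hydrated for about 24 hours.
2. Calibrate the dose at each working depth in an equally aged gel.
3. Write, and let all gas disappear before measuring cross-sections by confocal reflectance.
4. Confirm continuity with 0.5 µm fluorescent beads, then seed.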